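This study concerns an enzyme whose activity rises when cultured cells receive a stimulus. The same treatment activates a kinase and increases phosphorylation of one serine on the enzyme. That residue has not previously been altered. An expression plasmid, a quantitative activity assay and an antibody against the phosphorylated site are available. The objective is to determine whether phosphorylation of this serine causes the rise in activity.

The analysis depends on a mutant that lacks the site but works normally at rest. Alanine alone is insufficient, because it may inactivate the enzyme and thereby remove the response for an unrelated reason. At Ser-505 of phospholipase D1, alanine reportedly destroys basal activity while glutamine spares it, making S505Q the informative mutant. That precedent is narrow, so our choice will rest on measurement.

1. We will construct alanine and glutamine substitutions in parallel.

2. We will measure unstimulated activity for each mutant (M), wild type (W) and empty vector (V), with the constructs equally expressed. Retained activity will be calculated as (M − V)/(W − V), which removes the endogenous contribution. If background dominates, we will silence the endogenous enzyme and express resistant constructs.

3. Before viewing any stimulated data, we will select a substitution whose fraction is near one, judged against replicate variation. Any near zero will be rejected, and side-chain similarity will play no part. If neither preserves activity, we will report that these mutants cannot isolate the role of phosphorylation.

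4. We will assay the selected mutant and wild type with and without the stimulus, presenting both absolute activities and fold changes. Normal resting activity with a lost response will count as support only if the kinase is still activated and phosphorylation of the mutant falls.

5. A catalytically inactive construct will show how complete loss of function affects downstream readouts. The selected mutant should instead resemble wild type at rest. We will also test glutamate, which may mimic phosphorylation and raise activity without the stimulus.

This selection rule will not apply if resting activity itself requires phosphorylation of the serine, since any non-phosphorylatable replacement should then lower the baseline.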